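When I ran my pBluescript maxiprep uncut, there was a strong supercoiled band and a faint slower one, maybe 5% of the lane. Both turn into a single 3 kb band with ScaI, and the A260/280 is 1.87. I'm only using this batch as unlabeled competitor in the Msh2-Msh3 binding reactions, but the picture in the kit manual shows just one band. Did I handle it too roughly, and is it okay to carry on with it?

Your prep is fine, so carry on with it. The faint slower band is most likely nicked circular plasmid, possibly with a little supercoiled dimer. Both give the same 3 kb linear band with ScaI, just as you saw, and an A260/280 of 1.87 is right where it should be.

You weren't too rough, either. A few percent of nicked DNA turns up in nearly every maxiprep, and about 95% supercoiled is a good result. Whether you see the second band depends largely on loading and exposure, so the manual's picture isn't a standard you need to meet.

As competitor, the plasmid is there to soak up nonspecific binding, and an occasional nick among thousands of base pairs of ordinary duplex should make no practical difference to Msh2-Msh3.

If you haven't settled on an amount, try 0, 10, 30, 100 and 300 ng per 20 µl reaction with both your specific probe and a matched homoduplex. Use the lowest amount that removes most of the homoduplex shift while preserving the specific one. Mix the competitor and probe before adding protein, so that it meets both at once. Then freeze the plasmid in aliquots and use this batch for the whole series, which keeps your apparent affinities comparable.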